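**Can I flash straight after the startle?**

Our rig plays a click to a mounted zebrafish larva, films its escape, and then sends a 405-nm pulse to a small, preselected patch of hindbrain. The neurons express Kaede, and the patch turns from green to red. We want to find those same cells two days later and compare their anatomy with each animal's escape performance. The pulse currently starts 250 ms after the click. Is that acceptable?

**Best answer**

Yes, keep your sequence. Waiting 500-750 ms matters when CaMPARI2 is recording a brief burst, because its conversion depends on calcium and appears to lag the stimulus. Even that benefit varies by lab and needs testing locally. You are using Kaede, which converts under violet light regardless of calcium, so there is no activity window to miss. Flash once filming ends, check that the red signal is bright and confined to your target, and reimage in two days. The color identifies the cells you illuminated, whether or not they fired.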